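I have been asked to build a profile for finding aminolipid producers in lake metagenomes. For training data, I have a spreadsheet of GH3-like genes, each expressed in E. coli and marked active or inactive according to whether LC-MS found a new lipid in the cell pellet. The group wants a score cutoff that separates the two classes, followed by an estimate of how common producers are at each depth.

A working GH3-like enzyme can leave no detectable product in living E. coli, so a cutoff trained on these labels could exclude real producers. I need the genes rescreened first. Each crude lysate, alongside an empty-vector control, gets ATP, Mg²⁺, the amino acid and free fatty acid dispersed in Triton X-100. I will request separate palmitate and 3-hydroxy acid reactions, because the hydroxy acid suggested by the finished lipid may give barely any signal. Then I can relabel the genes by their ATP-dependent products and fit the cutoff.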